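A tiny gel bead, soaked in a chemical inducer, sits on a tomato leaf engineered to regenerate. A few embryos form, and they can become plants. Spread the inducer throughout the medium, and you get masses of embryo-like structures that stall, possibly from competition or excessive gene activity.

Notice that the generous treatment produces plenty of growth. How much a process does, and how much of that you can use, may peak at very different doses. Now come with me to the cleanroom.

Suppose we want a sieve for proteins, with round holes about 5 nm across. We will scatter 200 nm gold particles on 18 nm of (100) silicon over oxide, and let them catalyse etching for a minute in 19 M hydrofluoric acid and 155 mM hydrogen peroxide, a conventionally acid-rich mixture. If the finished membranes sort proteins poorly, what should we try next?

Ask what drives this process, and whether anyone has tried less of it. A drive beyond what the wanted structure can use often goes into building something else. Our inducer is the peroxide, and our mature embryo is a round hole. Misshapen openings would spoil the sieve, and we might wrongly blame the gold.

The tomato can't tell you what shape to expect, since it shares no chemistry with our chip. You have to know that in this bath the particles travel sideways, cutting slits under 10 nm wide and up to micrometres long. Probably the oxide stops their descent while spare oxidant keeps them cutting.

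So an acid-rich bath is not enough in a film this thin. Keep the acid concentrated and bring the peroxide down to about 20 mM, using fresh water, 49% HF and 30% peroxide at 160:320:1 by volume. Etch for 60 seconds under a 10–20 µL drop, with full HF precautions, because small skin exposures can kill. Before filtering anything, search electron micrographs several micrometres wide for slits. If you find them, halve the peroxide again.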